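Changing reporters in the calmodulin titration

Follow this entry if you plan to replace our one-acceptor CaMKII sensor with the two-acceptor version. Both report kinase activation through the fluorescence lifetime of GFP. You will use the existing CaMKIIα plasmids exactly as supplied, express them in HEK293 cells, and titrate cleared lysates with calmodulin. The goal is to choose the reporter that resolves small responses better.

Both plasmids encode established α sensors with no alterations, and both assemble normally in HEK293 lysate. Sizing is needed when a multisubunit design moves to another isoform: the β version, Green Camuiβ, yields many undersized species in such lysate. Your swap involves no new isoform or construct, so titrate as usual.

1. Transfect the plasmids separately and prepare the lysates together, so that handling is the same for each.
2. Dilute them to similar sensor concentrations in one buffer, because the amount of sensor affects how much calmodulin remains free.
3. Record each lifetime without free calcium. Each reporter needs its own baseline because the number of acceptors affects energy transfer.
4. Add calcium and a series of calmodulin concentrations to separate aliquots. Hold temperature and incubation time constant, since both can influence the response.
5. Subtract the baseline and divide each change by the standard deviation of replicate readings, because a larger response helps only if it stands above the noise.

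Adopt the reporter with the better ratio over your working range.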